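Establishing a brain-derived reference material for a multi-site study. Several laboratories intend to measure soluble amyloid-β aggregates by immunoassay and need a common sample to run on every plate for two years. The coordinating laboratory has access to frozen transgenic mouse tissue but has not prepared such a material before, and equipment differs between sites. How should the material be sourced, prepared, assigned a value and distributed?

Make one large pool of aqueous brain extract centrally and distribute it as frozen single-use aliquots, so that local equipment plays no part in preparation. Pilot aged, plaque-bearing mice from each available line and choose one by yield, confirming that every site's assay detects it, especially if mutations lie inside Aβ. At 16,000 g, lines with diffuse plaques, such as Uppsala-Swedish, may outyield dense-plaque lines with more total Aβ, probably because loose deposits disperse during homogenisation. At 100,000 g the ranking can reverse.

Homogenise in five volumes of cold TBS with protease inhibitors, without detergent, and spin at 16,000 g for an hour at 4°C, or match the study samples' spin. Pool, then dilute in buffer with 1% BSA to low and high levels within the assay range, with wild-type extract as a negative. Large aggregates remain at 16,000 g, so mix while dispensing. Prepare enough for all plates plus 50%, snap-freeze in low-binding tubes and store at −80°C.

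Test at least ten vials across the filling order, aiming for a between-vial CV below 10%. Check freeze-thaw tolerance and dilutional parallelism with study samples.

Assign arbitrary units, since aggregate mass estimates depend on the calibrator. Have each site run five or more independent plates to establish a consensus value and local limits, keeping separate values for different assays.

Ship on dry ice with temperature loggers and one thawing protocol that specifies mixing without respinning. Check stability quarterly against vials in vapour-phase nitrogen, and split the reserve between freezers. If the pilot shows poor parallelism, use pooled human material for normalisation and keep the mouse extract for monitoring drift.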